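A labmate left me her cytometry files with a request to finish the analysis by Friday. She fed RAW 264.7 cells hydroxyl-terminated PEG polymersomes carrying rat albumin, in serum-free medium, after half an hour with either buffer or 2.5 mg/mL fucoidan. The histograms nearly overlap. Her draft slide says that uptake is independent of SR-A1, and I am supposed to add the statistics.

I can't support that slide yet. Under these conditions fucoidan tends to increase bare polymersome uptake, so overlapping histograms might reflect enhancement cancelling blockade. I'll repeat her experiment with albumin-free particles alongside. For each particle type and replicate, I'll divide the background-subtracted fucoidan median by its buffer counterpart, then compare the log ratios. If only the bare particles gain signal, SR-A1 remains a candidate and deserves a knockdown. The enhancement is too sparsely characterized for me to assume its size, so I have to measure it.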